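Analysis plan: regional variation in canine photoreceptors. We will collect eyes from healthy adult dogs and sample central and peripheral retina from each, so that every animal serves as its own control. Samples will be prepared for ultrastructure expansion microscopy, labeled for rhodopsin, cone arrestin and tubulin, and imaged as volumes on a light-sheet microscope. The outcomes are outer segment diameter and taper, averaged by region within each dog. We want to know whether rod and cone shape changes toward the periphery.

We will fix each eyecup for 3 hours in 4% paraformaldehyde (PFA) and a further 24 hours in 2% PFA before any retina is punched or peeled. The 15-minute fixation in 4% PFA used for mouse leaves adult dog outer segments severely damaged and unevenly swollen after expansion. Pairing regions within an animal cannot be relied on to cancel uneven swelling, and a light-sheet microscope will record the distortion as any other instrument would.

The work will proceed in this order.

1. Both fixation stages will be completed on the eyecup. It is unsettled whether briefly fixed outer segments tear during dissection or give way during gel processing, and this sequence covers either case.
2. We will then take 5 mm punches from each region and peel the retina from the pigment epithelium. Punches will stay unfrozen, as cryosections of stored tissue show mild outer segment damage.
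3. Gels will be prepared as usual, with denaturation at 95°C for 90 minutes. Expansion remains about fourfold after long fixation, and we will divide dimensions by each gel's measured factor.
4. Antibodies will be tried on spare long-fixed punches first. Many ciliary antibodies work, but some weaken or fail. If a necessary label is too dim, we will try intermediate fixation times and reassess shape, since the shortest adequate time has not been established.
5. An observer blind to region will assess preservation from the rod and cone outlines. Connecting cilium and basal body widths will not count as evidence of good preservation, because they stay normal even when outer segments are damaged.
6. We will calculate the central minus peripheral difference in each outcome for every dog, treating the animal as the unit of analysis.

Each collection will be scheduled over two days, and only tissue that finished fixing before dissection will enter the regional comparison.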